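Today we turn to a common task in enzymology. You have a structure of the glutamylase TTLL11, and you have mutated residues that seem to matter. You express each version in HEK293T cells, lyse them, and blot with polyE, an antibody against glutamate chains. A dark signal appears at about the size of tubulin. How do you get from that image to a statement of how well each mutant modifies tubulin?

Start by asking what the antibody sees. It sees glutamate chains, whichever protein carries them. In these cells TTLL11 also modifies something that runs between α- and β-tubulin, and it goes on doing so when its grip on microtubules is weakened. If you box the entire region, or call the next band down from α "β", you count that protein as tubulin.

Suppose it supplies a fraction f of the wild-type signal and holds steady. A true activity r then reads as f + (1 − f)r. If f were one half, a mutant doing nothing to tubulin would look half active. A blank won't rescue you, because the signal depends on active TTLL11.

So set up four controls: wild type, empty vector, catalytically dead E441G and binding-defective I594W. Pour a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a tubulin-separating grade. Choose a linear load from a wild-type dilution series. Run in 50 mM Tris, 384 mM glycine and 0.1% SDS, trying 150 V for 80 minutes first. Stay with polyE, since GT335 misses this activity.

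Now comes the decisive step. Find α and β with their own antibodies, ideally on that same membrane, and draw three boxes. If they overlap, load less or run longer.

Your readout is β, because α here is mostly tyrosinated and poorly modified unless you coexpress VASH2/SVBP. Divide β polyE by total tubulin, subtract the empty-vector ratio, and divide by the similarly corrected wild-type ratio. Compare at similar enzyme expression, and report the middle band on its own.

I594W should keep that band while losing tubulin signal. If it looks normal, question your assignment. A mutant that loses all three bands may have trouble with catalysis, folding or expression. We know this extra substrate only from qualitative overexpression blots, so confirm important conclusions with purified enzyme and microtubules.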